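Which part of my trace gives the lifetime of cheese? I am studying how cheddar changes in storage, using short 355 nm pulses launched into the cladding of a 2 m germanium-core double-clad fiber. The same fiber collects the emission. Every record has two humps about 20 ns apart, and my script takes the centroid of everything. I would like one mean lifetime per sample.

Keep only the second hump. The first is fiber fluorescence, generated mainly at the launch end, while the cheese's light arrives one round trip later. Their spectra overlap, and even a 10% contribution from the first would cost you about 2 ns.

Subtract the baseline, then take the centroid from the valley through five to seven lifetimes of decay. Subtract the instrument delay, calibrated with a known dye in the same channel. Fibers may differ, so confirm that plain water gives an unsaturated first hump and a flat trace throughout your window.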